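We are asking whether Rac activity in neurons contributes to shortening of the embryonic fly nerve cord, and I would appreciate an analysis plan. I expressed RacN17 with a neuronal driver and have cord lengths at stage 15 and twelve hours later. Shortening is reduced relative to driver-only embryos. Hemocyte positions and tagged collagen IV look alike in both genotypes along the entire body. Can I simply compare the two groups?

Yes, the direct comparison suits your question. This transgene misleads when it pins hemocytes in the head and is treated as a substitute for removing them. Collagen IV then builds up there, the gut herniates and the cord deforms, exaggerating their importance. Your hemocytes and collagen are normally distributed, so you have no need for a hemocyte removal cross. Work out S = (starting length − ending length)/starting length for each embryo. Using the group means, present 1 − S(RacN17)/S(control) as the proportion of shortening lost with neuronal RacN17.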